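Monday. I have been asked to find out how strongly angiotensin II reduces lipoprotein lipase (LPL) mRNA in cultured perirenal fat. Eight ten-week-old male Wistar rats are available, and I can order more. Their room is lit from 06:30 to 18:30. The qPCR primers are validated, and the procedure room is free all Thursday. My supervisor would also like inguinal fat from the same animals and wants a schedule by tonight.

My habit would be to leave the rats fed and dissect at 09:00, but that could give me fat that barely responds. Perirenal fat shows the suppression when taken six or twelve hours after lights-on, and fails to at lights-on or mid-dark. A 09:00 start is only 2.5 hours in, untested and near an unresponsive time. The likely cause is phospholipase C β4 (PLCβ4), which carries the signal and is abundant later in the light phase. A night's eating is therefore not enough.

Here is my plan.

1. I will begin euthanasia at 12:30, six hours after lights-on, dissect promptly and log each time. Any overflow goes later, which is probably safe.
2. Chow and water stay available to the end, even in transport cages, because an overnight fast can erase the response.
3. I will freeze a piece of each pad and culture the depots separately, since the hormone raises LPL in inguinal fat.
4. Every pad gets divided between vehicle and 1 µM angiotensin II for 16 hours, after an identical preincubation. That is a reference dose, far above blood levels.
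5. For each rat, ΔCt is LPL Ct minus reference Ct, ΔΔCt is treated minus vehicle ΔCt, and fold change is 2^(−ΔΔCt).

The evidence for this window is thin, so these eight rats will be a pilot, with four moved to 06:30 and four kept at 12:30. I will compare ΔΔCt directly between the times and size the main experiment from its spread.

If perirenal LPL does not fall, I will check my time log, food access and PLCβ4 protein in the frozen pieces before calling the hormone inactive. I will also include wells with 10-100 nM phorbol myristate acetate, which bypasses PLCβ4 and should lower LPL if the rest of the pathway works.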